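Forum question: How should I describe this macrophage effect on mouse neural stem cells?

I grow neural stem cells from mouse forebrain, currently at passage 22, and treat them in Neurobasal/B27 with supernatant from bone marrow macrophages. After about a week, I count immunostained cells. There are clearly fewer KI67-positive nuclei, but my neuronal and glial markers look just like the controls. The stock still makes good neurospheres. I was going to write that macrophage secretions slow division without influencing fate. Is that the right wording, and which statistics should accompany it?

Best answer: A marker count reflects both the signal you add and whether the cells can respond in their current culture conditions. Division and differentiation can differ in this respect. In human neural stem cells given monocyte-conditioned medium, Neurobasal/B27 can conceal increases in DCX and A2B5 even as KI67 drops. Long passaging can also erase the glial response, and sphere formation does not guarantee that it survives.

That knowledge is exploratory and rests on one human line, so check whether it carries over to your mouse cells before settling on your sentence.

1. Thaw a stock below passage 10. Plate it side by side in KnockOut DMEM/F-12 and Neurobasal, each with 2% B27. This is the step that matters most. Include your passage 22 cells in both if you want to separate the effects of medium and culture age.

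2. Prepare one serum-free supernatant batch for all arms. The monocyte recipe is one million cells per millilitre for 48 hours in StemPro neural medium, but confirm that your macrophages stay viable in it. Serum-containing medium can suppress differentiation by itself.

3. Treat for eight days at 5%, 12.5% and 25%, pairing every dose with identically incubated cell-free medium.

4. Include a known differentiation inducer in each base, and stain for KI67 and lineage markers validated for your cells. Judge each base by its inducer response and replicate scatter.

5. For each marker, fit: percent positive ~ conditioning × basal medium × dose + (1 | experiment). Add donor animal effects and conditioning × passage where applicable. Inspect the interactions, since similar average staining can hide different responsiveness.

If the markers stay flat in young cells across bases where the inducer works, your negative finding is credible. Until then, report it as specific to Neurobasal/B27 at passage 22, and say that masking is possible.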